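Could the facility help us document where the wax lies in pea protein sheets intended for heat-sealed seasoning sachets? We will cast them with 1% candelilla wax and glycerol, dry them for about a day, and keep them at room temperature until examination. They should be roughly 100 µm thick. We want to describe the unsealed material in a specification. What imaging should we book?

Wax melting under the sealing jaws needn't concern us, since you want the unsealed sheet. What governs the booking is that you need to tell two touching materials apart. Methods that record topography can merge such neighbours into one apparent solid. Our default, SEM of a metal-coated freeze fracture, is such a method, and would tilt your specification toward "dispersed", overlooking any wax on the very faces you mean to seal.

In slowly dried films like yours, it can show embedded globules and no layering despite wax enrichment on top and underneath, probably for that reason. Please therefore dye the wax with Sudan III before you emulsify, and send a wax-free sheet too. Book differential interference contrast microscopy of cross-sections at about 200×, followed by SEM of each face at 1000–2500×, with the tray side marked. If we see dyed bands as well as internal globules, specify "partly stratified, with some dispersed wax". Reserve "dispersed" for colour throughout the thickness, supported by both surfaces.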